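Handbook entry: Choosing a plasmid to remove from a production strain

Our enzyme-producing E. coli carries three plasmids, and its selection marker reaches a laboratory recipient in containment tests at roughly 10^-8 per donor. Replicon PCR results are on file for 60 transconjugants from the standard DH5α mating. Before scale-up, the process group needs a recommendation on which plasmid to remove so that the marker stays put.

1. Mate the same donor cultures with counterselectable DH5α, HB101 and a non-K-12 strain. When transfer is rare, even recA⁻ recipients can yield different products, so the filed results may miss a responsible plasmid.
2. Type 20–30 colonies each for the marker and all replicons. Compare recipients yourself, because reports of this effect are mixed.
3. Transform each product into one plasmid-free host and mate again. A frequency jump suggests that a rare rearrangement created an efficient vehicle.
4. Choose removals covering every route found, then retest with all recipients, since any remaining route undermines containment.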